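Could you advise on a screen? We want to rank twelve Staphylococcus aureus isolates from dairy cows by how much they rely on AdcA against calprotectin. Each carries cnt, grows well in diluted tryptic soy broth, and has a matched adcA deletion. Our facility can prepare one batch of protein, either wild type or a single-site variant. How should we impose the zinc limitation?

Your choice includes reagents with part of their activity stripped out. These look more specific, but narrowing what a reagent removes also alters what remains, and cells with two supply routes may then lean on a different one.

With the zinc-only variant, manganese and iron remain, and probably get in the way of zinc delivery by Cnt's metallophore. An adcA mutant can then show a defect that native calprotectin doesn't cause. Your ranking might partly reflect how each isolate copes with those metals.

Spend the batch on wild-type protein, since each variant poses a different metal problem. Start with 38% broth in buffer, about 2 mM calcium, and 1 µM each of added manganese and zinc. Cover doses from harmless to strongly inhibitory for each parent, normalise every strain to its own protein-free growth, and rank the mutants' fractional shortfalls dose by dose.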